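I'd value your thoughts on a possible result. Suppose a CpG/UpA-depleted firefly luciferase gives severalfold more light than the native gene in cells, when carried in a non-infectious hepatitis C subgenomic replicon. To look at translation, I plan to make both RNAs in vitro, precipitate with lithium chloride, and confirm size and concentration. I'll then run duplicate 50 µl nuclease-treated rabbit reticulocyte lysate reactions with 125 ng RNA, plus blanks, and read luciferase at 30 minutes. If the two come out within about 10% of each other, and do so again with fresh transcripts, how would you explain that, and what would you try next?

Equal signals could be misleading if the lysate were saturated. Taking the replicon as roughly 8 to 9 kb, 125 ng is about 45 fmol, or 1 nM in 50 µl. Ribosomes are present at roughly 100 nM or more, and 2.5 µg/ml RNA is well below the tens of µg/ml commonly used. Even luciferase-only transcripts would reach just 4 to 5 nM. Saturation is therefore unlikely to hide a severalfold difference.

Timing could matter if both reactions had exhausted their resources. At roughly one to a few residues per second, the 550-residue enzyme takes about 3 to 10 minutes to make, while lysate generally stays active for an hour or more. Thirty minutes should fall within the accumulation phase.

The remaining limit is that lysate, usually supplemented with tRNA, does not reproduce a liver cell's codon supply or RNA surveillance. This narrows the conclusion without invalidating the comparison.

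The likeliest explanation is that recoding has little effect on intrinsic translatability or enzyme activity, and that the cellular advantage comes from RNA survival or replication, plausibly through escape from CpG/UpA-sensitive restriction. The next experiment is to electroporate both replicons alongside polymerase-defective versions, following luciferase and RNA levels from about 2 to 72 hours. Slower loss of defective recoded RNA would indicate stability, more light per RNA would indicate cell-specific translation, and an advantage confined to active replicons would indicate replication. Depleting ZAP or RNase L could then test the mechanism.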